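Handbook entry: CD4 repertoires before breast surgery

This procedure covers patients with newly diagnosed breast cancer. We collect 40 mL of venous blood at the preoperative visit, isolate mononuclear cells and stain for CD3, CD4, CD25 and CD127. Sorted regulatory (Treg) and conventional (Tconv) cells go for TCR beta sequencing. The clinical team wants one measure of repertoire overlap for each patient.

1. Confirm the specimen type, because it determines the gates. Inside breast tumors, CD25+CD127+ cells can resemble activated Tregs and share their clones, so including them in Tconv can inflate overlap. These specimens are blood, where such cells are mostly conventional memory or activated cells. The standard two gates apply.
2. Gate live, single CD3+CD4+ cells, since dead cells and doublets compromise the sort.
3. Collect CD25+CD127-low cells as Tregs and the remainder as Tconv. Leave CD25+CD127+ cells in Tconv, because removing them would discard part of the memory repertoire.
4. Rerun an aliquot of each tube to measure purity. Contamination of 1–3% can explain a clone that dominates one tube and barely appears in the other.
5. Calculate Morisita–Horn similarity as 2Σ(pq)/(Σp² + Σq²), where p and q are each clone's frequencies in the two tubes. This accounts for clone abundance.
6. Report each patient's value with cell counts and purity, so that readers can judge how much weight a small overlap deserves.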